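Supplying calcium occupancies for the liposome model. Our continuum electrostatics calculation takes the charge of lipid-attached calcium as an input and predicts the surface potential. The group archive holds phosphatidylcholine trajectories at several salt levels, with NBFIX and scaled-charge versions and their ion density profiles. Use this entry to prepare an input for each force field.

The input concerns attached ions, yet a density peak also contains hydrated ones. Integrating it can hide how strongly NBFIX suppresses attachment.

1. Count each Ca²⁺ within 0.325 nm of any phosphate or carbonyl oxygen once, because ions bridge lipids.
2. Convert the mean count per lipid, n, to charge density, 2en/A, using elementary charge e and area per lipid A.
3. Tabulate against measured bulk concentration, because binding depletes the solution.
4. With phosphatidylserine, add carboxylate oxygens, which also bind calcium. NBFIX may then no longer give the lower occupancy.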